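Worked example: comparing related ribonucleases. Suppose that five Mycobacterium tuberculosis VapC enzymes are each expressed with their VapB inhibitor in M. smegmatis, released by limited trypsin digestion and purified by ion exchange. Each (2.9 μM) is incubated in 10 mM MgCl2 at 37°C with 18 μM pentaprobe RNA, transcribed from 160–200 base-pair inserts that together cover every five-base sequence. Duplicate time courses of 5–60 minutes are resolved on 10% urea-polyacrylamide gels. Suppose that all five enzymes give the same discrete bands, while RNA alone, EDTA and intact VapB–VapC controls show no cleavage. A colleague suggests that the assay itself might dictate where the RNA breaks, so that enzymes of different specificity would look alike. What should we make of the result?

Let's start with what a band means. Its position tells us how far a cut lies from an RNA end or another cut, and the pentaprobes offer every five-base sequence somewhere. Enzymes recognizing different short motifs should therefore cut in different places and give different ladders.

Now we can take our colleague's suggestion seriously. RNAs this long fold, and an enzyme that prefers single strands will see some sites better than others. Could that make five different enzymes look identical? We would need folding to leave so few accessible positions that all five were forced onto them, and each enzyme would have to accept those same sequences. That is a lot to ask across a set of varied transcripts with many loops and unpaired stretches. Folding probably affects which bands are strong, but an enzyme seeking a different motif should still find its own sites. The time course helps too, because we see early products as well as the resistant pieces left at the end.

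Could something else in the tubes be cutting? RNA alone stays intact, which argues against spontaneous breakage at fragile bonds. EDTA stops cleavage, so an RNase A-like contaminant from the pancreatic trypsin is a poor explanation, since that activity needs no metal. A metal-dependent host nuclease should also have shown up in the intact VapB–VapC preparations, which are inactive. We would need a contaminant that followed all five purifications and appeared only after trypsin treatment, which is possible but much less likely than released VapC.

So we should take the result at face value: these five enzymes very probably share the same, or closely overlapping, cleavage specificity on this RNA. The gel doesn't name the motif or resolve subtle preferences, so we would map the cut ends to learn those. It also doesn't show that they attack the same RNAs inside cells.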